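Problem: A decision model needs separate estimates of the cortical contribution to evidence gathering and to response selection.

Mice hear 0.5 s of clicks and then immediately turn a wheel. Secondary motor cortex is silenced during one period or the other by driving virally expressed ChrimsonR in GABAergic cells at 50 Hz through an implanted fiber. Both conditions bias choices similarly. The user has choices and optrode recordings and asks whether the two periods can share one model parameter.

The 50 Hz train ends just as selection begins. Cortex can stay suppressed far longer than opsin or GABA-A kinetics predict, so both conditions may be disrupting selection. Before fitting, align spikes to the last pulse and measure the return to baseline. If suppression extends well into selection, these choices cannot separate the periods. Collect them again at the lowest rate giving nearly complete silence and quick recovery. Try 10 Hz with 2 ms, 2 mW pulses, and record at neighboring rates too, since that starting point is only lightly tested.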